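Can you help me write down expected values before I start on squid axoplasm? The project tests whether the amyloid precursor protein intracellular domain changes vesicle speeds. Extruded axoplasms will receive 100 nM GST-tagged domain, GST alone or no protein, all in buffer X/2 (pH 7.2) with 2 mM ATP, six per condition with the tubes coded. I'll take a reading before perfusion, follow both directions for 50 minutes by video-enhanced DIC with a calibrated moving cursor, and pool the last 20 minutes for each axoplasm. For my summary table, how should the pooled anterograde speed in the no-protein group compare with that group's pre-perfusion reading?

Let's work out what changes for an axoplasm that receives only buffer. It has already lost its membrane at extrusion, but it remains a cohesive cylinder with its microtubules, motors and vesicles in place. Buffer X/2 is designed to approximate its soluble environment at half strength, and we are supplying ATP.

The main thing that could shift our control is rundown over the 50 minutes, which would resemble inhibition by an added protein. For ATP depletion to do that, the concentration would need to fall a long way. Kinesin reaches half-maximal speed at roughly 0.05–0.1 mM ATP, so at 2 mM we are near saturation, and losing half would cost only about 5% of the speed. The perfusate also provides a reservoir larger than the axoplasm. Healthy preparations in this buffer ordinarily sustain transport for well over an hour, so our 30–50 minute window is comfortably within their working life, provided we keep the temperature steady and the chamber from drying.

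We might also wonder whether perfusion dilutes the motors or loosens the axoplasm enough to alter the reading. The working motors are attached to vesicles, and their speed depends little on the soluble pool. Some loosening at the edges may change how many particles we see, but it should have little effect on the speed we match with the cursor. Any small drift would also appear in the GST-only group, which is our direct comparison for the tagged domain.

For the table, we should enter the pooled no-protein anterograde speed as essentially unchanged from its pre-perfusion reading, a ratio of about 1.0. As a rough guide, both should be around 1.5–2 μm/s, depending on temperature, with scatter of perhaps 10% and no systematic decline.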